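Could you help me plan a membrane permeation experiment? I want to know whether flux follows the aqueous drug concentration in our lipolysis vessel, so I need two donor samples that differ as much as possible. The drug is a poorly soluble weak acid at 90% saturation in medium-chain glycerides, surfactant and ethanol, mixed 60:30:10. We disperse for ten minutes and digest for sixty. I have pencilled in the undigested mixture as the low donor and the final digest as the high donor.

Change both assignments, or your flux comparison may have reversed labels and little contrast. The undigested mixture is probably your high donor, since its fine droplets stay in the supernatant. The low probably comes early in digestion, when drug drops into dense oil and precipitate. Much of it can return by sixty minutes.

1. Draw the high donor immediately before adding enzyme.
2. Draw the low donor about 5 minutes after, and inhibit lipase at once. Evidence for this timing covers only one acid and its salts, so preferably locate your minimum with a pilot sampled during dispersion and at 5, 10, 15, 30 and 60 minutes.
3. Spin both at 9,800 g and 37 °C for 15 minutes. Collect the supernatants without touching the oil above the pellet.
4. Assay them alongside uncentrifuged aliquots before starting permeation. The high should approach the total and the low should fall well short. Otherwise, revisit the time course.

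Compare flux against those measured concentrations. They include drug in droplets and micelles, so flux need not follow them.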